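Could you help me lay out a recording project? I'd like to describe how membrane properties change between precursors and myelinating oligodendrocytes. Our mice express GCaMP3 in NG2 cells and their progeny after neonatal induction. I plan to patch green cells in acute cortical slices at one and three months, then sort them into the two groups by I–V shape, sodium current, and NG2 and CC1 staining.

Your sorting will identify precursors, but the other group may contain no myelinating cells. In layer IV barrel cortex of at least one line like yours, green cells that are linear and CC1+/NG2− lack myelin basic protein (MBP) at both ages.

1. **Survey first.** Stain matched fixed sections for GFP, CC1 and MBP, looking for labeled cells connected to sheaths.
2. **Stage your recordings.** Fill with 5 mM biocytin, fix, and permeabilize overnight in 1% Triton X-100 with 10% goat serum. Give anti-MBP (1:100) four nights in that solution. Wash, then give secondary antibody and fluorescent streptavidin two days at 4 °C. Image in 0.3 µm confocal steps, trusting negatives only where equally deep myelin stains.
3. **Adjust if patched cells lack MBP.** If the survey shows many labeled myelinating cells, try a reporter confirmed to stay bright at maturity. If it shows few, try labeling them independently.

Use three categories: precursors, putative differentiating oligodendrocytes, and myelinating cells with demonstrated MBP+ sheaths. Say in your methods that live fluorescence guided selection.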